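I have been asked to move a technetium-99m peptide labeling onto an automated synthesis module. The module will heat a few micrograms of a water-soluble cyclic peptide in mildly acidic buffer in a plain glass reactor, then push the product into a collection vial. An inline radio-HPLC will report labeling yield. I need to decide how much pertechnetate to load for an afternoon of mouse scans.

I can't size the load from HPLC, which sees only liquid. At around 5 μg of peptide, plain glass can hold back over 80% of the activity, even with a well-labeled, hydrophilic tracer. Most likely a small stock of surface sites captures much of what little peptide there is.

So I need practice runs at the real volume and temperature, with our mass and triple that, in plain and silanized reactors, each twice. I'll count the transferred liquid and the drained reactor. Recovery is transferred activity, corrected for decay, over loaded activity.

If the plain reactor recovers well, I'll change nothing. If it keeps much of the activity, I'll try silanized glass with a little more unlabeled peptide and recount.

Would that spoil the scans? It needn't. With a technetium PD-L1 macrocycle in mice, tumor uptake is best around 100–300 GBq/μmol, with some carrier present. Our tracer needs its own range from biodistribution.

I'll take the smallest mass that recovers well within that range, and load the required activity divided by measured recovery, allowing for decay until injection.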